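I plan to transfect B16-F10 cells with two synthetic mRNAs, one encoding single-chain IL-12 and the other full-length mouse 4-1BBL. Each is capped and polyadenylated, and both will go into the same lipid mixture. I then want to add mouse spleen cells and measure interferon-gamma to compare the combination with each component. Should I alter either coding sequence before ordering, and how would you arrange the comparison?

The interferon-gamma in such an assay comes from spleen cells responding to what the tumor cells secrete and display. Here, each of those two proteins is made by ribosomes starting on a different RNA molecule.

That settles your sequence question. Surface 4-1BBL staining almost disappears in cultured B16-F10 cells when a plasmid encodes the ligand after IL-12 and a T2A peptide in one continuous frame, even though the cytokine is still released. Your ligand has nothing translated ahead of it and no linking peptide, so that problem does not apply, regardless of its mechanism.

Keep the signal peptide on IL-12, the native membrane anchor on 4-1BBL and a stop codon on each. Prepare wells with control mRNA, each test mRNA alone and the two together. Hold each test mRNA's dose constant, and use control mRNA to equalize total RNA. Add equal numbers of spleen cells, harvest the media together and compare interferon-gamma across independent repeats. Order both sequences as designed.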